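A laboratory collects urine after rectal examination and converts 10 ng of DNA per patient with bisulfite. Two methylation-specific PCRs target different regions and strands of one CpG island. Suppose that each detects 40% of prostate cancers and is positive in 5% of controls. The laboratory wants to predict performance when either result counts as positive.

**Will both assays find the same men?**

Often they will not. Tumor templates remain scarce after the examination, and each assay samples different fragments and strands.

**What sensitivity should be forecast?**

Independence gives 0.40 + 0.40 − 0.40 × 0.40 = 64%. Keep about 0.7 of that gain, allowing for shared tumor shedding: 40 + 0.7 × 24 ≈ 57%. That factor is weakly established, so check it in real urine.

**What happens to specificity?**

False positives accumulate too. The same calculation gives about 8%, lowering specificity to 92%.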